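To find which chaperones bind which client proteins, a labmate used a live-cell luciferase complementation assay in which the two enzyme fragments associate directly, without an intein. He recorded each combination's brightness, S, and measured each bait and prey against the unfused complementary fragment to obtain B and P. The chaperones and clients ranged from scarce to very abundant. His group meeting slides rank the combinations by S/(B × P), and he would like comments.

The ranking depends on an assumption that the slides never test, namely that doubling B × P doubles nonspecific light. With or without an intein, fragments meet by chance, and the resulting background need not follow the control readings proportionally. If it grows more slowly, his ratio punishes abundant chaperones and flatters scarce ones.

He should measure that relationship directly. In one run, he needs the candidates, known partners, fragment-only controls and dozens of presumed nonbinding combinations spread over the same B × P range. Chaperones bind promiscuously, so unrelated baits and preys will make safer negatives than reshuffled clients.

From the negatives alone, he should fit log S = α + β·log(B × P). Each combination's height above that line, log S − α − β·log(B × P), becomes its score, with hits exceeding 95% of negatives.

Evidence for this correction comes from a split-intein assay, so he must establish his own slope. He can check the benefit by seeing whether it separates known partners from withheld negatives better than his ratio does.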